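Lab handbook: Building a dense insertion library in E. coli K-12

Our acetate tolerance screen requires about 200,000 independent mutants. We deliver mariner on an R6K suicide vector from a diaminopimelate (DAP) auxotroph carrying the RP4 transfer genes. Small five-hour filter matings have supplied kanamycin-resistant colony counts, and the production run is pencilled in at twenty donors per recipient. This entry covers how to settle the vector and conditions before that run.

Protect the recipients before raising the donor dose. Our standard vector lacks entry exclusion, so surplus donors can mate repeatedly with a cell and kill it. This lethal zygosis can shrink the library.

1. Add RP4 trbK to the transferred DNA, with a promoter and ribosome-binding site active in the recipient. This is the key change. The cassette takes a few hundred bases and limits further mating once expressed. A copy left in the donor cannot shield recipients.

2. Decide where it goes. Placement within the transposon has been tested, but leaves a permanent gene that may influence fitness or later RP4 crosses. If neutrality matters, build a backbone version too and compare them, since its presumably transient protection is unproven.

3. Remove or methylate recipient restriction sites, including EcoKI sites for restriction-positive K-12, and avoid CRISPR targets. A cell that destroys the vector makes no TrbK and remains exposed.

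4. Run triplicate filters with and without trbK at 1:1, 10:1 and 20:1. Keep recipient numbers and duration identical so that yields are comparable. Include donor-free filters as the baseline. Editing benefits above 10:1 are not established.

5. Plate without DAP to eliminate donors, both with and without kanamycin. Calculate survival as viable recipients after mating divided by viable recipients on the donor-free filter. A donor-dependent decline that trbK reverses points to lethal zygosis.

6. Rank conditions by total mutants per filter, because the mutant share of survivors conceals deaths. If losses continue, use fewer donors or a shorter mating. Where survival is already high, expect little gain from trbK.

7. Adjust transposase expression once cells survive well, because shielding alone may merely prevent yield from dropping.

8. Sequence insertion junctions and count unique sites before production, since colonies can be siblings.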